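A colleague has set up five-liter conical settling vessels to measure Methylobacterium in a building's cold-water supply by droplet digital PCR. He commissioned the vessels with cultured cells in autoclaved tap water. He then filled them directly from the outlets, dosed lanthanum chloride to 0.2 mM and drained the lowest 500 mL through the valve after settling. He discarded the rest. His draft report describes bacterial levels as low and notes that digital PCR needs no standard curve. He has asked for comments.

The low values cannot yet be attributed to the supply. Digital PCR counts only the DNA that reaches it, and the vessels may have left most cells in the discarded water. Tap water that has not been autoclaved can give no enrichment with lanthanum, even when autoclaved water performs well. A shortage of alkalinity is the leading explanation, but it remains unconfirmed.

The essential revision is to supply bicarbonate before the lanthanum. Correcting the pH to a value from 7 to 9 is no substitute. He should repeat the commissioning as follows.

1. Fill the vessels with fresh outlet water and add Methylobacterium at roughly 10⁶ to 10⁷ CFU per liter.
2. Dissolve 8.4 g of sodium bicarbonate per five liters to reach 20 mM. Run comparison vessels with 4.2 g and with none, replicating all three conditions.
3. Follow with 10 mL of 100 mM lanthanum chloride per vessel.
4. Allow 20 minutes for mixing and 60 for settling.
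5. Withdraw the upper 4.5 liters without disturbing the sediment, and save an aliquot. Homogenize the last 500 mL before sampling it.
6. Measure both phases and convert the results to copies per liter of each. Percent capture is 100 × 0.5 × C_floc / (0.5 × C_floc + 4.5 × C_upper).

A result around 10% means the vessel has only divided the water, whatever sediment is visible. More than 60% is a fair objective. A negative phase leaves the result undetermined and calls for a heavier spike.

Bicarbonate helps some species much more than others, and the limited experience with it comes from one-liter samples, so this check is needed for both his organism and his vessels. He should also measure overall recovery against directly extracted cells, then resample the building. If capture stays weak at this scale, ultrafiltration is the better choice.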